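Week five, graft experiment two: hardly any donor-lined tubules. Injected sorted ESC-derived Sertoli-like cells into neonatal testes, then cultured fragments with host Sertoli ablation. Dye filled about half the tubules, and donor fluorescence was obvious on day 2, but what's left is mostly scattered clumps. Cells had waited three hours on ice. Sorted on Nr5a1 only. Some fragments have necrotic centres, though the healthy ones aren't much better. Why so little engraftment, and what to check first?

My best bet is that too few of the sorted cells are committed Sertoli cells. Nr5a1 also marks progenitors and steroidogenic and granulosa-like cells, which could persist as clumps without lining tubules. Delivery looks adequate, and necrosis can't explain the poor healthy fragments.

First stain existing grafts for the donor label, SOX9, FOXL2, 3β-HSD and laminin, alongside day 2 tissue if you saved any. SOX9-negative clumps point to identity, so add a Sox9 reporter and sort Nr5a1-high, Sox9-high, PDGFRα-negative cells, or improve differentiation. If they are FOXL2-positive and you adapted the mouse ovarian somatic cell protocol, use 20 µM IWR1 from day 4 to about day 8 to block ovarian Wnt signalling, keeping BMP4 at 20 ng/mL and FGF9 at 2 ng/mL. Clumps outside the laminin suggest leakage, calling for gentler injection.

If donors are SOX9-positive but stuck in the lumen, suspect incomplete ablation. Count surviving host Sertoli cells, then adjust dose and timing, confirming that donors tolerate the treatment.

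Three hours on ice could also have hurt, as day 2 fluorescence doesn't prove lasting survival. Check viability at injection and cleaved caspase-3 on days 2 to 4. Aim to inject within an hour, using a strained suspension with DNase. Cut fragments to about 1 mm and keep them at the gas-liquid interface to limit necrosis.

Next time, include labelled primary neonatal Sertoli cells and sample weekly. If they engraft, your cells are the problem. If they fail too, fix the ablation and culture, or fall back on reaggregation with fetal testis cells.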